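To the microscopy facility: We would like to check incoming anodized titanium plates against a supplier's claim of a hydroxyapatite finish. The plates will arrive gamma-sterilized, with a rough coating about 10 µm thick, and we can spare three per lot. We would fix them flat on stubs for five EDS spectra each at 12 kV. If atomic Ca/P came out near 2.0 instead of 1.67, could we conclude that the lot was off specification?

You would be holding a number from a rugged surface against a fixed theoretical value. Wherever a signal has to leave through irregular material, its strength can depend on the way out as well as on what produced it. Repeated readings won't cancel an error that they all share.

Here the signals are calcium and phosphorus X-rays. Ridges might absorb more of the phosphorus signal, or calcium-rich deposits might sit on top. The cause is unsettled, but the known discrepancy is upward, so you could return a perfectly good lot.

Rough anodized coatings can give a Ca/P as much as 0.5 or so higher from above than in section, so 2.0 alone would not justify rejection. Please book thin-film diffraction and sectioning along with your spectra. After measuring the intact plates, we will mount perpendicular cuts in conductive resin, polish them, and confirm that the outer edge survives. We will run a line scan on each of the three, and divide mean calcium by mean phosphorus atomic percent over the outermost 2 µm. This tracks diffraction better, although its absolute accuracy is unproven, so challenge the supplier only if the diffraction pattern also gives you grounds.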